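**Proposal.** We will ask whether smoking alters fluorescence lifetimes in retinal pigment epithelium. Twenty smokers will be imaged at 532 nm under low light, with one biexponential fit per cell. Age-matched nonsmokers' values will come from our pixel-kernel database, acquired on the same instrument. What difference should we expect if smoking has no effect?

**Review.** The analysis changes along with the group. Scatter within a method omits any shift caused by choosing it, so a spurious difference can look secure. In plankton RNA surveys, changing the reference database can create a seasonal feeding switch, probably through gaps in coverage that resampling cannot expose.

Your fitting scheme could do likewise, making smokers' lifetimes look longer without any biological effect. Pooling dim retinal signals by cell can raise mean lifetime, possibly by recovering the sparse slow tail.

Reports differ between labs, and photon count and estimator may change the offset, so please measure it by fitting the same recordings both ways. Then use one method for both groups. Base any single-cell claims on phasor coordinates, since even pooled fit components repeat badly.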